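Warm yeast to 37°C, and a certain protein gathers into visible spots. Break the cells and spin down their granules, however, and it fails to collect with the standard markers in the pellet. Its association probably falls apart during breakage, so we crosslink the cells beforehand.

The general point is that preparation selects for whatever holds on tightly, and the rest seems never to have been there.

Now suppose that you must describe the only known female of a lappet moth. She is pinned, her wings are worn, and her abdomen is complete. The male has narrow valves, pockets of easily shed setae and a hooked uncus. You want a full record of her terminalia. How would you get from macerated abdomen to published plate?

Anything she received from that male may be lying loose, and must survive your handling to be counted. Pushing out her segments corresponds to breaking the yeast, and her sclerites are the reassuring markers. You could publish a handsome plate with the evidence of transfer missing.

For lappet moths, this is conjecture. In Mimallonidae, though observations are scant, females can carry apparently male-derived setae in pouches, and extension can drive most out.

We have no crosslinking step here, so the camera must preserve the starting state. Before brushing or flushing, photograph the retracted terminalia, submerged, from above and below. Extend slowly, put anything released into labeled microvials, and compare it with the male's setae. Take both views again before you clean.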